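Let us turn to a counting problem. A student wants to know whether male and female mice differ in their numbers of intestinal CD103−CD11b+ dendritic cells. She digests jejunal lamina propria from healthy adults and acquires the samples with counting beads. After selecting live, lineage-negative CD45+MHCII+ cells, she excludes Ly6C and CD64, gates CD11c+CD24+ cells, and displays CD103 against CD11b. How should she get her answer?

Check the tissue first, because that decides whether this gate is enough. In mouse colon, about 30% of it would be CD14+, a blend of CD26+ dendritic cells and CD26− macrophages that escape CD64 exclusion. There you would need CD14 and CD26 together, since removing all CD14+ cells also loses dendritic cells. Her samples are jejunum, and both populations are essentially absent from healthy small intestine. She should keep her standard gate, convert its events to cell numbers with the beads, and compare the sexes.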